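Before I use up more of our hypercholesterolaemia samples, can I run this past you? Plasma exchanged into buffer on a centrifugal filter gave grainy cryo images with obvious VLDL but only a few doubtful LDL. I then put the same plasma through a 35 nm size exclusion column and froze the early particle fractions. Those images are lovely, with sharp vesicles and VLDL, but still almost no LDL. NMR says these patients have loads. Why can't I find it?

Your two preparations most likely miss LDL for different reasons. The centrifugal filter probably kept it but also retained antibodies, fibrinogen and much of the albumin, even with washing. These overlap through the ice into a grainy background that hides LDL while the larger VLDL still shows. The 35 nm column clears that protein, but LDL, at about 20 to 25 nm, enters its pores and elutes mostly after the vesicles and large VLDL. Both results fit the NMR.

If you kept the later fractions, you may need no more plasma. Assay them for apoB or cholesterol and freeze the main peak between the early particles and the bulk albumin. Otherwise, run one aliquot of spare plasma, collecting 0.5 mL fractions right through the protein peak. Negative stain is a quick way to check them.

Aim for roughly 0.5 to 1 mg/mL protein and image thin ice at 2 to 3 µm underfocus. Chilled LDL often looks like a flattened disc or a striped rectangle from the side, so don't search only for spheres. If an apoB-rich fraction gives empty holes, check the carbon, where LDL may be sticking, and try applying sample twice or using a thin continuous carbon film.

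If the background is still too high, Superose 6 separates LDL from albumin better, and KBr flotation at 1.019 to 1.063 g/mL gives clean LDL once you've dialysed out the salt. Meanwhile, diluting leftover filtered sample 10 to 50-fold costs no plasma, though it may not be enough. To confirm masking, compare purified LDL in buffer with the same amount spiked into that leftover sample.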